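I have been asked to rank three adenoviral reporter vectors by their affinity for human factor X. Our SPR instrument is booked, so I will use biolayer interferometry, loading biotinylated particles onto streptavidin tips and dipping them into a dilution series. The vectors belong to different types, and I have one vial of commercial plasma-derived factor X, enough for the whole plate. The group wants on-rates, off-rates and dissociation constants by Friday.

Using one vial sounds fair, but plasma factor X (FX) can contain active factor Xa, which interferes with some adenovirus types and not others. Moving from a chip to a tip leaves that enzyme in the sample. A gel could miss it and size exclusion would barely separate it, so my priority is to inactivate it for all three vectors.

1. I will add GGACK to the thawed FX at 125 µM and leave it on ice for 30 minutes. This blocks the Xa active site covalently and spares the Gla domain that binds hexon.
2. I will dialyze FX and vectors separately at 4°C into 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4, removing free inhibitor.
3. I will confirm inactivation with a chromogenic Xa substrate and remeasure FX, taking an A280 of 1.16 over 1 cm as 17 µM.
4. My assay buffer will be fresh dialysis buffer with 0.1% BSA and 0.05% polysorbate 20. After a pilot, I will bracket each KD with at least four concentrations, one duplicated.
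5. I will load tips lightly, shake the plate and record one long dissociation for tight binders.
6. I will regenerate for two minutes with 3 mM EDTA replacing the divalent cations, then return to assay buffer for a minute and check baseline recovery.
7. After reference and blank subtraction, I will fit a global 1:1 model and report KD = koff/kon only where it fits. Lingering anomalies will send me looking for aggregation or mass transport.

The warning rests on practical SPR experience, and capsid cleavage is only a suspected explanation, so I cannot predict the size or direction of the error. To find out, I can compare inhibited and mock-treated FX on each vector, using fresh tips because any cleavage would be permanent.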